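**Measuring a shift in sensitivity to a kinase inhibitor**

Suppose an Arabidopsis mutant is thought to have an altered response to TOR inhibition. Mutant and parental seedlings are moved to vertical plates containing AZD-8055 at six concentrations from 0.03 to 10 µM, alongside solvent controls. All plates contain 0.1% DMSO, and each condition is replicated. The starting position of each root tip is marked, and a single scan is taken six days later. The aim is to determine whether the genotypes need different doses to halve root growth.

The inhibitor here is AZD-8055, which suppresses root growth in a sustained way. This matters because a final measurement averages over the entire exposure. With a poorly soluble compound such as rapamycin, inhibition on agar can disappear after one or two days, possibly through precipitation, and later growth masks the early response. One must then mark tips daily and compare each day's growth with its control. With AZD-8055, that reason for subdividing the experiment is absent, and the ordinary endpoint analysis applies.

First, calibrate the scan against a ruler. Trace each root along its curves from the starting mark to the tip, which excludes growth made before treatment. Keep a record of the plate to which each root belongs.

Second, calculate relative growth at every concentration by dividing mean treated growth by the mean growth of the same genotype on solvent. Separate controls prevent a naturally short-rooted mutant from being mistaken for a sensitive one.

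Third, plot relative growth against the logarithm of concentration and fit a sigmoidal curve for each genotype. Read off the concentration at which each curve crosses 0.5, making sure that tested doses lie on both sides of it. Expect roughly 0.6 µM for wild type, but base the comparison on the parent grown alongside the mutant.

Fourth, divide the mutant's half-growth concentration by the parent's. Estimate a confidence interval using plates as the replicates, since roots sharing a plate are not independent. A ratio convincingly below 1 indicates greater sensitivity, and one above 1 indicates reduced sensitivity. A series of this kind can resolve differences of about twofold.

Finally, report both curves, the ratio and the growth of the controls. The conclusion concerns sensitivity to direct inhibition of TOR kinase. A question about FKBP12 would still call for rapamycin, because AZD-8055 does not require that protein.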